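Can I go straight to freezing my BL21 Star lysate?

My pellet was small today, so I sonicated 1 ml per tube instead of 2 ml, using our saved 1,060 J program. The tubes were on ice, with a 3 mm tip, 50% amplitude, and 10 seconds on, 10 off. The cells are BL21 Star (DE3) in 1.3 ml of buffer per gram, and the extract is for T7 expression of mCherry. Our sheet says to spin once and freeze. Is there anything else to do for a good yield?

Best answer: Give this batch a run-off incubation first. Halving the volume doubled your joules per milliliter, from 530 to 1,060. For 1 ml tubes under the conditions you describe, the best dose is around 540 J/ml, with 270 on the low side and 1,070 too high.

Your sheet is right for optimally lysed BL21 Star. Once you double the energy, though, activity drops and the incubation you normally skip becomes useful, T7 promoter or not having been the reason you skipped it. It may clear interfering material released by harsh lysis, but that explanation is unproven.

Today, add DTT to a final 3 mM and centrifuge at 4°C for 10 minutes at 12,000 × g. Move the supernatant to a clean tube and leave it at 37°C for one hour. Centrifuge the same way again, then aliquot and flash-freeze what stays in solution. If you doubt the energy reading, freeze half before the incubation and compare the two.

Don't count on getting everything back. There is better support for an improvement than for any particular amount. Next time, stop at 540 J for a 1 ml tube and freeze after the first spin, which usually gives the best extract. Other volumes and tips need their own calibration.

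To fix the sheet properly, take one exponential and one stationary harvest, lyse each at half, equal to, and double the expected optimum, and finish every lysate both ways. Varying everything together is what lets you see the preferred treatment switch. Express mCherry from the twelve extracts in triplicate for 20 hours at 30°C and measure the soluble product. Even GFP might order them differently.

Divide each run-off yield by its matching untreated yield, looking for values above one at double energy. Then run an ANOVA that includes the interaction of energy and run-off, and reproduce your choice with a new prep.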